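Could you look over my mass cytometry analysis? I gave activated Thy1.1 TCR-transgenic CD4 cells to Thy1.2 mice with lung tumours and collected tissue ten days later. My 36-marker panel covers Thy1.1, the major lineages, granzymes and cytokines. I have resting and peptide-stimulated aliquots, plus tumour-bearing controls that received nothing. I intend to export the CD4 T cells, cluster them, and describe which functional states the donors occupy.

Change the export to all live, single Thy1.1-positive events, using your untransferred controls to place the cutoff. By day ten, a substantial share of the transferred cells may be CD4-negative. Metal tags miss an absent protein just as fluorophores do, and clustering cannot recover events you never exported.

The omitted cells would tend to be the better killers, richer in granzymes and less often positive for both IFN-γ and TNF-α. Your map would show too few donors, too little cytotoxic potential and too much polyfunctionality.

Cluster the complete donor export, then overlay CD4. Take the proportions with and without CD4 from resting aliquots, since stimulation can reduce the signal. Tabulate abundance, granzymes and peptide-induced cytokines for the whole population and both subsets.

Your panel also lets you check identity. Look for TCRβ and a peptide response in the negative cells, with no CD8, B-cell, NK, myeloid or erythroid markers.

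This behaviour has been characterised for only one transgenic receptor, so let your own files establish its size. If hardly any donors lack CD4, the two exports will agree.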